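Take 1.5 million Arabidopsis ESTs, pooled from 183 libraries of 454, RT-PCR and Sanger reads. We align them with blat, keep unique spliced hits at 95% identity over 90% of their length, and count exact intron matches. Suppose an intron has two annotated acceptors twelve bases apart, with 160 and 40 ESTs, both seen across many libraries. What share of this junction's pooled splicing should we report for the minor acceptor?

I start with 40 out of 200 and ask whether anything would make one acceptor easier to count than the other. ESTs favour transcript ends, which can greatly change coverage between introns. Here, though, both forms occupy the same junction and differ by only twelve bases, so that bias largely cancels. It would matter if acceptor choice were tied to different transcript ends, and I have no reason to suspect that.

Could blat confuse them? A read with little sequence beyond the junction might be clipped or misplaced, but twelve bases is a clear difference in a well-anchored read, and both forms face the same filters. Even losing a tenth of the minor reads selectively would only mean that the true share was about 22%.

I also wonder about a targeted or heavily amplified library inflating one form. Seeing both across many libraries makes that unlikely to dominate, and such a small length difference should barely affect amplification.

I would report 20% (40 of 200 ESTs), with a rough 95% counting interval of 15 to 26%. That is the share in the pooled libraries, and individual tissues may differ.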